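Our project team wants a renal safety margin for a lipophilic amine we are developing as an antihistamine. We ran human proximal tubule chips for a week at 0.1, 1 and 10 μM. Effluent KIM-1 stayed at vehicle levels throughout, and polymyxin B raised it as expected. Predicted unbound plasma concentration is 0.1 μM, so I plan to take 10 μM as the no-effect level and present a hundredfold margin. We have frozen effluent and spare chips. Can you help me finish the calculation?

You do not yet have a no-effect level to divide. KIM-1 release takes both expression and regulated shedding, and a compound can kill cells at a tenth of a concentration that still leaves the marker flat. Your control proves only that polymyxin-type injury registers. The evidence for these misses is thin, and your amine may be fine, but the margin depends on checking.

First, and above all, repeat the week and measure death at each dose, with vehicle and positive controls. Flow 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 through at 5 μL/min for 20 minutes, then hold at 37 °C for 10 minutes. From at least three random regions per tubule, calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Analyze one value per chip, size groups from chip variability, and use several donors if possible. A 48-hour plate assay could miss injury that develops under prolonged perfusion.

Second, find out what the cells received. Quantify parent and metabolites by LC–MS/MS in inlet medium, effluent and lysates. Lipophilic cations stick to plastic and concentrate in cells, so nominal 10 μM may misdescribe exposure. Use a cell-free chip to estimate device losses. Metabolites will show uptake.

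Third, sequence RNA from parallel chips for sublethal changes, and test affected pathways functionally, for example through adhesion or sterol assays. Treat monolayer confirmation as indirect, and distrust any death mechanism that fails to track toxicity across your analogues.

Finally, take the highest dose with negative direct measures and confirmed exposure, and divide its delivered unbound concentration by 0.1 μM. Any dose with increased death is injurious whatever KIM-1 says. Present the ratio as a chip-based margin, since it cannot establish what happens in patients. Until then, tell the team that release did not increase up to nominal 10 μM and that injury remains undetermined.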